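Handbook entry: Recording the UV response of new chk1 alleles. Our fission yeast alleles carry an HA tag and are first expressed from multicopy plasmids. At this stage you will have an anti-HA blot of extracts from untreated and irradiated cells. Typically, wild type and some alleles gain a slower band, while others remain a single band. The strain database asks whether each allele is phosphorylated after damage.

1. Record clear induced shifts as positive. Leave the others unresolved, because weak phosphorylation can be invisible even when wild type shifts.
2. Enrich Chk1 by anti-HA immunoprecipitation from 10 mg of untreated and irradiated extract protein, including wild-type, S345A and empty-vector controls.
3. Blot equal portions for phospho-S345, to detect modification, and HA, to measure recovery.
4. Record any reproducible induced phospho-band as positive. Enter "no detectable S345 phosphorylation" only if it is absent, recovery is comparable to wild type, wild type responds and the negative controls are blank, since failed assays also look negative.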